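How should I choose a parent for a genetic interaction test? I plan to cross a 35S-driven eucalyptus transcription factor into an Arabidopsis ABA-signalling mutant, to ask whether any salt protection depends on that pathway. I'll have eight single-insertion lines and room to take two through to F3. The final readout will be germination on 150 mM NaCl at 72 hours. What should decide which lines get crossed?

Accepted answer: Think about where the property that you select for has to hold. Expression is easiest to measure in comfortable plants, but yours is needed in stressed ones, and stress can reset both transcription and RNA turnover. A ranking made in comfort may therefore not carry over.

Here, a parent that is rich in transcript on ordinary medium might lose most of it on the germination plates. The gene could then seem to do nothing in either background, and you would have spent several generations on a cross that can't tell you whether the pathway matters. Such losses occur with 35S on salt, but their frequency is unknown, and only measurement will tell you about your lines.

Before emasculating anything, sow all eight and wild type on control medium and on 150 mM NaCl. Collect three or more independent pools per condition at 48–72 hours, and quantify the transgene against references unaffected by salt. Since salt slows development, consider also comparing same-stage seedlings after 24 hours of salt or mock treatment. Note how much each line retains, and judge any fall against the spread among pools. If all eight collapse, hold off crossing and examine the construct. If they don't, your parents are the two with the highest expression under salt.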